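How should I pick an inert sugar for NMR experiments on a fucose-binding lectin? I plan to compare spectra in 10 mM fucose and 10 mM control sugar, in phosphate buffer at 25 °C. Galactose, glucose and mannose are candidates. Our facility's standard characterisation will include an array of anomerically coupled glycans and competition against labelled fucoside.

You may be tempted to take whatever fails both facility tests, but two methods with a common gap can deliver the same false negative. Two different stains can both miss yeast in a blood culture, for instance, perhaps because each examines only a tiny drop.

Your array excludes pockets that bury the anomeric hydroxyl, while competition watches only the fucoside's sites. A separate pocket requiring free sugar evades both, so your reference spectrum could really show a complex.

A double-negative sugar can bind as tightly as fucose, so measure all three directly in solution. For calorimetry, start with 50 µM protein and 20–50 mM sugar in the syringe, include fucose, and verify flat traces at another temperature. Keep a sugar only if its occupancy at 10 mM, [sugar]/(Kd + [sugar]), is negligible.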